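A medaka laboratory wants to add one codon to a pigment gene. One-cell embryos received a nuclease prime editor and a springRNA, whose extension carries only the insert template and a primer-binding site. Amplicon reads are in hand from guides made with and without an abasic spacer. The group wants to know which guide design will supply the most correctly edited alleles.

Begin with how a read arises. The editor cuts both strands and writes the insert onto one end, fixing the first junction. End joining must make the second, and often does so inaccurately. Copying can also overrun into the scaffold.

Reads are therefore exact (E), faulty (F) or unedited (U), giving yield = E/(E + F + U) and precision = E/(E + F).

A spacer blocks overrun but does nothing to align the second junction. If reads merely shift from F to U, precision climbs while yield stays put. Guides must therefore be ranked by yield.

Raising E calls for help at that junction, which an annealing arm probably provides. Build a pegRNA whose scaffold is followed by about 13 nt of template for downstream homology, the reverse-complemented insert, and a 10–13 nt primer-binding site.

In zebrafish embryos, expect severalfold more exact alleles from an arm and no clear gain from a spacer. That expectation rests on few loci and may not transfer to medaka, so sequence about ten individual embryos per design before choosing.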